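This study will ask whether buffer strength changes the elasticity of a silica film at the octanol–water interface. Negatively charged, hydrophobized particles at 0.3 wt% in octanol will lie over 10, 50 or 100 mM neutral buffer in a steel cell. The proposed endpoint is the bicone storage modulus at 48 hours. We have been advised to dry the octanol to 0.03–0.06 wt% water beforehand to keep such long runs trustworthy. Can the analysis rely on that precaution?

It cannot. Water in octanol encourages this silica to settle, and drying limits the water present at the start. Once that oil is over buffer, however, the interface still clouds after roughly a day and the modulus is still climbing at two. The likely reason is that the oil takes up water and particles collect within reach of the bicone. The 48-hour endpoint will therefore be replaced as follows.

The usable period will be established first. Dispersions will stand for 48 hours in dried oil, saturated oil, and dried oil over each buffer. Vessels will be of the cell's steel and filled to its oil depth, because plastic tubes may fail to reveal settling. We will inspect for haze and deposit and assay the supernatant, hourly at first. Onset will be the first visible change or the first concentration drop beyond assay scatter, whichever comes sooner.

The most stable oil preparation will be tried first, with dried oil as the provisional choice. Presaturation will not be assumed to solve the problem, since it supplies water from the outset and its effect on the modulus is unknown.

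The new endpoint will be a single interface age, early enough for every amplitude sweep to finish before the earliest onset among the three buffers. This is the decisive change, because a later difference between buffers could simply reflect different amounts of sediment. Subsequent data will be plotted as ambiguous and left out of the comparison.

Adsorption will be assessed by pendant drop tension for each buffer against its particle-free blank, with positive silica at neutral pH as the control. An unchanged tension over half an hour will not count as support, although it allows for sparse or slow adsorption.

Where adsorption is independently supported, we will report the early value as film elasticity. For any other buffer, we will report it as an apparent interfacial modulus and make no claim of a film.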